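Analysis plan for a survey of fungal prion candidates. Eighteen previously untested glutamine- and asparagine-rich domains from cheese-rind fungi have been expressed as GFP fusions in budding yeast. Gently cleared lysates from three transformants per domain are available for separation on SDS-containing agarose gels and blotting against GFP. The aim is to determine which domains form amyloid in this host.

Some amyloids partly survive boiling in SDS, and some enter agarose only after boiling, so demanding collapse to monomer would miss them. We will therefore run each lysate as adjacent aliquots, one unheated and one boiled, each held for 7 minutes in 1% SDS. A polymer smear in either lane will count as evidence of amyloid, even when the unheated lane is empty. Monomer alone in both will mean none was detected. A heat-sensitive amyloid control must collapse. Because these resistant patterns are sparsely documented, positives will also undergo thioflavin T staining in cells.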